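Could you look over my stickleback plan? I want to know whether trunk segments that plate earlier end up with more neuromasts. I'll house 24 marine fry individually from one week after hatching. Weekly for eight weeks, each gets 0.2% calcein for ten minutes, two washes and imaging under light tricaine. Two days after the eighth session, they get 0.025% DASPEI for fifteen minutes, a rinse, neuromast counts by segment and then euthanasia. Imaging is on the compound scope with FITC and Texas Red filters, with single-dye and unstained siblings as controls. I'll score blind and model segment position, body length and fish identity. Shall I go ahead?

Calcein stays in bone, so the plates will still be green when the neuromasts are counted, two days after the last bath. Trunk neuromasts lie on or beside those plates, and earlier plates will have accumulated more label. If green glare hid neuromasts, the counting error would track the very predictor being tested, and blind scoring wouldn't remove it.

With only a FITC filter, that would worry me. But calcein gives very little signal through a Texas Red set, whereas DASPEI has broad spectra and emits well into the orange and red. That set excites it away from its peak, so I'd expect some loss of brightness, but hair cells concentrate the dye strongly. They also form compact clusters that look quite unlike plates on a compound scope. The single-dye and unstained siblings already show bleed-through and autofluorescence on this particular instrument, so another pilot would duplicate them. DASPEI appearing in the green channel can't corrupt plating dates, since those are all recorded before it is applied.

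Could the repeated treatments change the neuromasts? Calcein binds calcium, and hair-cell dye uptake can be disturbed by chelation or anaesthetic. However, exposures are brief, washed out and shared by all fish, and two days allows recovery from acute effects. Any DASPEI toxicity has no time to alter development, because euthanasia follows counting.

The more serious inferential problem is that plates form in a spatial sequence while neuromast numbers also vary along the body. Segment position is already in the model, alongside length and fish identity, and individual housing preserves each animal's history. The evidence will therefore come from timing differences between fish at comparable segments, which weekly sampling may resolve only coarsely. Some segments may remain unplated at the last session, but they are still known to be later than the rest. These points limit the conclusion to an association at about nine weeks of age without undermining the comparison.

Yes, I would go ahead with the plan as written.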